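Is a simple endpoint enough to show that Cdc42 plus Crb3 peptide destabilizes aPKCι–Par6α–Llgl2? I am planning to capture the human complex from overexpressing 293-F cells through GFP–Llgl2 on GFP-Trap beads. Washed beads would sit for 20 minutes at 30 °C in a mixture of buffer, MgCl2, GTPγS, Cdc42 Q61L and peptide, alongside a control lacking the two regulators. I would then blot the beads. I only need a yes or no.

Yes, and you can add the regulators directly. This complex needs extra preparation when you want to time regulated release in the presence of ATP. ATP alone then removes most of the bound aPKC–Par6 within minutes, so you preload with Mg-ADP to leave room for the regulators to show an effect. Your mixture contains no ATP and you are not measuring a rate, so that problem does not arise. The GTPγS is there to keep Cdc42 active.

1. Wash one batch of beads and divide it equally, so that both arms begin with the same complex. Set aside a portion as the starting sample.
2. Resuspend the test portion in buffer containing 10 mM MgCl2. Reasonable starting amounts are 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM Crb3 C-terminal peptide.
3. Give the control the same buffer, magnesium and GTPγS, along with matching volumes of the protein storage buffer and peptide solvent. This accounts for anything that falls off simply during incubation.
4. Incubate both for 20 minutes at 30 °C with gentle mixing.
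5. Separate the beads from the liquid, wash both portions briefly and identically, and elute in SDS sample buffer. Keep the supernatants if you want to confirm where the protein went.
6. Blot for aPKC, Par6 and GFP, keeping the signals within the linear range. Divide each partner's signal by GFP–Llgl2 to correct for bead loss, and compare the test with the control.
7. Repeat with independent preparations.

Expect the regulators to remove about half of the bound aPKC–Par6. That is easy to see on a blot, and the remaining half does not mean that the reaction failed. If the treated beads consistently retain less than the control, conclude that Cdc42 plus the peptide destabilizes the complex. Run the endpoint as you have designed it, without preloading.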